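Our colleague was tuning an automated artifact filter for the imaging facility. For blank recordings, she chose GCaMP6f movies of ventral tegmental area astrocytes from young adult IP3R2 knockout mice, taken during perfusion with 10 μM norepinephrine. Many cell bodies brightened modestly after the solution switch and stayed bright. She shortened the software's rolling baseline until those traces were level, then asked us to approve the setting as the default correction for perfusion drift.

The setting should not be approved, because those blanks may contain real calcium signals. Most astrocyte somata in this region can keep responding without IP3R2, producing a sustained elevation around a third as high as wild-type oscillations. A short rolling baseline erases exactly that shape.

She should first confirm responses in wild-type slices prepared the same way. Near-universal activation is possible at her dose, but findings vary among labs for unknown reasons, and the knockout pattern is not widely established.

Next, she should reprocess both genotypes as (F − F0)/F0, holding F0 at its pre-drug mean, and compare shape, maximum and area during the minute after onset. To test whether the rise comes from stores, she can apply norepinephrine to fresh knockout slices, immediately start 50 μM cyclopiazonic acid during washout, and reapply. A store-dependent rise should vanish while repeating in blocker-free slices.

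Vehicle-only switches would make better blanks, as would recordings at 820 nm, where the indicator is insensitive to calcium. Any default filter must leave genuine plateaus intact.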